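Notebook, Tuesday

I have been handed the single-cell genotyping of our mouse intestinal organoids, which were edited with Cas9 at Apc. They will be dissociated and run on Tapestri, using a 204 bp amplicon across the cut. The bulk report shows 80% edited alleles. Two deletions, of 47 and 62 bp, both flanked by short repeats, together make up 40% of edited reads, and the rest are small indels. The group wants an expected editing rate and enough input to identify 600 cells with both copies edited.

My first thought is to write down 80%, since neither deletion touches a primer. But intact primer sites don't guarantee detection. Droplet assays can substantially under-report deletions beyond roughly 40 bp in short amplicons. The suspected reason is poor recovery of the shortened product, which then fails the usual filters of ten reads and a 20% allele fraction. I can't count on smaller products having an advantage.

I'll start with the bulk numbers. The edited fraction E is 0.80, and the long-deletion share of edited reads, L, is 0.40.

Next I need product sizes. Subtracting 47 and 62 from 204 leaves 157 and 142 bp. Anything under about 170 bp is suspect, as panels normally span about 190–295 bp. I'll ask to try a longer amplicon whose reads still reach the cut.

Now comes the decision that matters most. If missed alleles are called unedited, I should see about E × (1 − L) = 48%, which is just the small indels. If they are excluded, I get E × (1 − L) / (1 − E × L), or about 71%. I'll budget on 48% and explain that it forecasts detection, while true editing may well be 80%.

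The evidence for this loss is thin, a longer amplicon is an unproven fix, and bulk PCR has biases too. So I'll split one suspension between both assays and compare allele-level rates and indel-length histograms. A gap confined to the long deletions would point to assay bias. Raw junction reads, per-cell depth and uncalled cells should help me separate library loss from failed calling. If both deletions come through properly, I'll drop the discount.

Finally, the input is 600 divided by the pilot's biallelic fraction and then by its genotyping rate. I'll mark heterozygous calls as provisional, since some could hide a second edited copy.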